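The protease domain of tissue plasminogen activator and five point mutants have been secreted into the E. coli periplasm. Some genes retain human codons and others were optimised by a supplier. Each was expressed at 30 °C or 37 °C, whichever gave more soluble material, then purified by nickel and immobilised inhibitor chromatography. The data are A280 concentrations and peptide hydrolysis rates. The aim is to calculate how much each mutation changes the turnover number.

Start with what each measurement counts. Absorbance gives total enzyme, E. If a fraction f is active, with mean turnover k, then Vmax = f × k × E, so apparent kcat = f × k. For mutant m and parent p:

Apparent ratio = (fm/fp) × (km/kp).

Inhibitor resin selects for binding, so it does not ensure f = 1. It may also retain partly impaired molecules, which lower k. Both factors can therefore depend on codon usage and expression temperature, and identical proteins can give a ratio severalfold from one. The design follows from this.

1. Remove the gene difference by placing every mutation in one coding background.
2. Remove the temperature difference. Purify the parent from both temperatures and use the one giving higher specific activity throughout. These first two steps matter most.
3. Fix host, induction and purification as well. Scale up weak producers, since adjusting their conditions would reopen the problem.
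4. Because a batch's quality affects every point on its curve, fitting errors cannot reveal it. Compare effects with the spread of independent preparations.
5. Titrate where feasible, giving f = [active sites]/E and kcat = Vmax/[active sites]. This excludes dead molecules, although slow ones may still be counted.
6. If rates decline at high substrate, fit v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km nears Ki or the top concentration, since the separate constants are then poorly determined.
7. Remake the parent and any important mutant together under another condition, and confirm that their ratio persists.

The folding explanation is an inference from thin evidence on a single protease. Wholly inactive protein would leave Km unchanged, so if Km moves with kcat, fitting uncertainty may contribute. No general correction factor follows. The existing values can be reported only as apparent constants in which mutation and expression are confounded.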